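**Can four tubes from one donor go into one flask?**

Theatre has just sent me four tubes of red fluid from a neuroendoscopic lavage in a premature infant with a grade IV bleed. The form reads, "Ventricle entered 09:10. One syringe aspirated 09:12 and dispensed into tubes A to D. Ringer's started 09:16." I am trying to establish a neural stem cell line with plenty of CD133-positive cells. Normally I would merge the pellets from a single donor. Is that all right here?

**Best answer:** Your syringe was filled four minutes before the Ringer's started, and all four tubes came from it. They are aliquots of the same undiluted cerebrospinal fluid, so go ahead and merge them.

Tubes need keeping apart when some hold the opening aspirate and others hold outflow from the washing stage. That outflow grows into cultures much poorer in CD133-positive cells, and mixing it in would probably cost you purity. Your form shows that you received none.

Spin the tubes for 10 minutes at 370 × g. Bring the pellets together in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL. There is no need to remove the red cells. Plate on Matrigel and replace the medium after 24 to 48 hours, when you should see little clusters among the erythrocytes.

Run flow cytometry at the third passage. Somewhere around 60% CD133-positive is a reasonable expectation, though donors differ widely and experience with these cultures is still limited.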